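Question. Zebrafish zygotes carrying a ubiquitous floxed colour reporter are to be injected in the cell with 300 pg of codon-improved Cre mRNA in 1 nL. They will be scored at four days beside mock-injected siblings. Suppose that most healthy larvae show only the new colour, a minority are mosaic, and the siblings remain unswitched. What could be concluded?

Model answer. A Cre dose below a nanogram, followed by some mosaicism, might suggest underdosing. That is the main risk with TAT-Cre protein, which needs about 1 ng and gives mostly mosaics at half that. The probable reason is that the enzyme arrives once, with nothing to replace it.

These embryos, however, receive a message from which they keep making enzyme, so the protein requirement does not apply. For this mRNA, 300 pg is a working dose, and full conversion in roughly four fifths of healthy larvae is normal. Conclude that the reporter responds to Cre and the injection worked. Keep the dose, and use the evenly switched larvae.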